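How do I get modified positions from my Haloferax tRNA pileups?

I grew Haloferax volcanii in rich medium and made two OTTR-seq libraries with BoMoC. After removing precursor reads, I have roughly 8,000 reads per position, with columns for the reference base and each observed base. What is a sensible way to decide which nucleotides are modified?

Your mismatches arise when BoMoC misreads modified nucleotides, on top of a background that is highest at G and C. Those two often top 5% with no apparent modification, so the tempting 5% filter is too permissive. **Use more than 10% for G/C and more than 5% for A/U.**

Compute each rate as non-reference reads k over depth n. Group by reference base and take each group's 75th percentile as t. In R, run `pbeta(t, k + 1, n - k + 1)`, then `p.adjust(p, "BH")`. High-confidence sites need both the rate and an adjusted value below 0.05. Keep significant sites with lower rates as moderate-confidence.

Don't rely on the test alone. At your depth, noisier unmodified positions will pass it in both libraries.

Use the known Haloferax maps to identify and drop recurring shadows around strong sites and short repeats. The cutoffs are rules of thumb, so also plot mapped modifications against other positions, base by base, and tighten them if lots of background gets through.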